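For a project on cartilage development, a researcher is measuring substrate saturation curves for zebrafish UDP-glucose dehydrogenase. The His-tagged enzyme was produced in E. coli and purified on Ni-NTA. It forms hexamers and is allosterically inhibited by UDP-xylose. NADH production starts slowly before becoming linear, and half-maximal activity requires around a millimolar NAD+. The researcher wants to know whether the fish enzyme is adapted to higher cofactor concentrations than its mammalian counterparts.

**1. Most people would first dialyze again and refit the linear rates. Why might that mislead?**

The human enzyme retains UDP-4-keto-xylose from E. coli despite dialysis and gel filtration. This inhibitor causes a lag and can raise the apparent NAD+ Km by roughly an order of magnitude. The fish enzyme may carry it too, although evidence for other allosteric homologs is preliminary.

**2. How can the researcher find out?**

Scan concentrated, imidazole-free protein, boil it for one minute, cool it, centrifuge it and scan the supernatant. At 1 cm, supernatant A262/9,820 gives molar nucleotide. The drop in A280, divided by the fish protein's own extinction coefficient, gives molar subunits. Their ratio estimates occupancy.

**3. What should follow if nucleotide is present?**

Confirm that an aliquot tolerates pH 9.2. Then wash the column-bound enzyme with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak passes. Check the washes for protein, since the procedure was established on cobalt. Elute with 300 mM imidazole and dialyze. Verify near-zero occupancy, recheck the lag and repeat the curves before proposing any adaptation.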